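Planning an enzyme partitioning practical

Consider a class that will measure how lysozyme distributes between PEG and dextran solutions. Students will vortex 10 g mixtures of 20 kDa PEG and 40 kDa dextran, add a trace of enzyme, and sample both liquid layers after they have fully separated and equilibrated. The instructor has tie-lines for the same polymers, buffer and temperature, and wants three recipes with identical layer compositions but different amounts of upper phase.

The samples here are fully equilibrated liquids, so ordinary tie-line design applies. Designing by overall PEG instead of endpoints is needed for the polymer content of microgel pellets from PEG-norbornene and dextran cured just after vortexing. This class makes no gel.

Mixtures along one tie-line share both layer compositions. The upper phase's mass fraction is (P − Pb)/(Pt − Pb), where P, Pt and Pb are the overall, upper and lower PEG concentrations. Choose points one quarter, one half and three quarters of the way from the dextran-rich end to obtain 2.5, 5 and 7.5 g of upper phase.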